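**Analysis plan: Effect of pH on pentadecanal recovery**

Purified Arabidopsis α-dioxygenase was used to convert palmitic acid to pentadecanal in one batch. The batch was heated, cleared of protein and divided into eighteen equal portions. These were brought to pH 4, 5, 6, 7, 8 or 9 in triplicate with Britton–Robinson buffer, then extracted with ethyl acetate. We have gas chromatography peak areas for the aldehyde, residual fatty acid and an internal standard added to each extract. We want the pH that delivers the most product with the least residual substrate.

The portions will be analyzed as one continuous pH series. Phosphate-containing mixtures such as Britton–Robinson buffer are a concern when a purified α-dioxygenase is working in them, because inhibition can lower and reshape its activity profile. That measurement calls for individual buffers compared at equal pH. Here, catalysis ended and the protein was removed before the mixture was added. Every portion began with the same amount of product, and there was no enzyme left to inhibit. No additional buffer series is needed.

1. Inspect the chromatograms for resolved peaks and consistent integration. Exclude a sample only for a documented technical failure, and flag values outside the calibration range.

2. Divide each analyte's peak area by that of the internal standard. Convert the ratios to amounts using the corresponding calibration curves and the known amount of standard added.

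3. Report the amount of pentadecanal recovered per portion. Also calculate its share of the two analytes as moles of aldehyde divided by the sum of moles of aldehyde and palmitic acid.

4. Plot both quantities against pH, showing individual values, means and standard deviations. Use a single curve for each quantity.

5. Compare pH levels by one-way analysis of variance, after checking residuals for markedly unequal spread. Report pairwise differences with Tukey confidence intervals. With three portions per level, small differences may remain unresolved.

6. Select the pH with the highest aldehyde recovery. Where several levels perform similarly, prefer the one that carries over the least palmitic acid.

7. Confirm the selected condition on the next batch, because the present replicates capture variation in extraction and measurement only.

The result will be reported as the preferred extraction pH for this product and solvent.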